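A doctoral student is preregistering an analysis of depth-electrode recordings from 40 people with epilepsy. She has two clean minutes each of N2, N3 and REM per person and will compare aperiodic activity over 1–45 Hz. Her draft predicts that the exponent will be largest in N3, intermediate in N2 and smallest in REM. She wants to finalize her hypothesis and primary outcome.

Intracranial sleep spectra typically bend, and these stages differ mainly in where the bend lies, with little change in the falloff above it.

**1. If she fits log10 P(f) = b − log10(k + f^χ), should χ follow her prediction?**

No, it should be nearly equal across the stages. Her ordering belongs to broadband straight lines, which steepen when a lower bend puts more of the range on the descent. The REM-steepest ordering often seen at 30–45 Hz does not carry over either.

**2. Which outcome should determine her power calculation?**

She should use knee frequency, k^(1/χ), predicting much lower values in N3 than in N2 or REM. Any gap between REM and N2 is smaller and less certain.

**3. How can she check these expectations, given their exploratory basis?**

She should compare fits with and without a knee by BIC in each stage, flag knees outside 1–45 Hz, and test χ against a preregistered equivalence margin. A nonsignificant difference alone would not show that the exponents are similar.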